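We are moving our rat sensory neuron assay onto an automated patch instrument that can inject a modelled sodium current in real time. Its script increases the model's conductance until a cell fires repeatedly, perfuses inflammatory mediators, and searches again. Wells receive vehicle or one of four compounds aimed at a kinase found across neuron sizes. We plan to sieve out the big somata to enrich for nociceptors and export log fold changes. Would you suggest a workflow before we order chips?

Keep the big somata, and order chips that can capture them. On any instrument, small neurons begin so close to repetitive firing that mediators lower this threshold only slightly. Medium–large cells typically lose around half of a larger starting value. Your sieve would discard most of the signal that the compounds could block.

Have the script accept cells above about 30 µm that fire transiently and convert with added conductance. Allow spare wells, since some will become unstable before converting.

Fix the temperature and model kinetics, and restore −65 mV before each search. Using two-second pulses, locate rheobase within 50 pA at every conductance setting. Stop when rheobase evokes more than three spikes, and divide that conductance by capacitance. A fixed strong pulse would measure something else.

Export before minus during in place of log fold change. A cell that fires repetitively with mediators alone is a valid zero. Compare compounds with vehicle, adjusting for baseline.

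The size effect has been little tested, so begin with a vehicle run to establish shift and variance, including mediator-free wells for drift.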